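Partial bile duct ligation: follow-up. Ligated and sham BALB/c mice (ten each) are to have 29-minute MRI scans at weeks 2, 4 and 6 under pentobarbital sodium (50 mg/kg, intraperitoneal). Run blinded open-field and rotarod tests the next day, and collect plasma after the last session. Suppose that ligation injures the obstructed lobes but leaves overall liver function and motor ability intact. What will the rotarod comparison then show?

The step I'd look at is the pentobarbital, because the liver clears it and the rotarod is sensitive to sedation. If ligated mice eliminated it more slowly, a hangover could pass for a motor deficit. However, mice clear this drug quickly, typically waking from this dose within roughly an hour or two, and testing the next day allows many half-lives to pass. Clearance would have to fall severalfold to leave a sedating concentration. That is conceivable with complete obstruction and liver failure, but it doesn't fit your premise that the unobstructed lobes maintain overall function. Even somewhat longer sleep on the scan day should be over well before testing.

Cooling or respiratory depression during the scan could also leave mice sluggish. To create a group difference, though, it would need to affect ligated mice more and last overnight. With a 29-minute scan, ordinary warming and preserved liver function, that is unlikely. The two-week gaps also rule out drug accumulation, and both groups have the same exposure.

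You should therefore expect similar latencies to fall in ligated and sham mice at weeks 2, 4 and 6, apart from sampling variation. Both groups may improve across sessions as they learn the task. Next-day testing is reasonable as planned, and the comparison should correctly reflect their intact motor ability.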